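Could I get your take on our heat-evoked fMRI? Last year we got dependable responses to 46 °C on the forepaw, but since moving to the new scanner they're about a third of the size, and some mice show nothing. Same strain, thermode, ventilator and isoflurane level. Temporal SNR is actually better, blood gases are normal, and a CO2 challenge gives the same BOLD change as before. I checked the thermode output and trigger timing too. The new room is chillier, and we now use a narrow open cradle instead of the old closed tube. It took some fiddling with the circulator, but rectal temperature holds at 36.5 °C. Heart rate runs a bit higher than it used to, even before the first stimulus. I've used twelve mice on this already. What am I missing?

My best bet is that the cradle is now painfully hot. In a chilly room, a narrow open cradle must replace more heat through less skin, so holding the core at 36.5 °C can push the belly past nociceptor threshold, around 40 to 42 °C. Ongoing pain can suppress responses elsewhere through diffuse noxious inhibitory control. The higher resting heart rate fits, while your CO2 response and temporal SNR argue against the vasculature or scanner.

The effect on BOLD is unproven, so test it within one mouse. With the core stable in the bore, measure between skin and cradle over the pipes and at mid-trunk, using fiber-optic probes calibrated in the magnet. Run your usual protocol. Then enclose the cradle, warm the air to about 36 °C and turn the circulator down, keeping the core steady and contact below 39 °C. Repeat after 15 minutes. If responses recover and heart rate settles, make the enclosure permanent and log skin temperatures every session. If the original contact was hot, flag those twelve mice as possibly confounded.

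Tape a probe beside the thermode too, since a cold paw can leave nociceptors short of their usual temperature during a brief stimulus. The enclosure should fix that too, keeping it at least 30 to 32 °C.

If skin temperatures are fine, check thermode contact, as the narrow cradle may have changed its angle or pressure. Measure at the skin interface inside the bore. If that passes, electrical forepaw stimulation will separate a heat delivery problem from generally reduced responsiveness, which would make me measure delivered isoflurane.

Hold off on raising the stimulus temperature, which risks sensitization and loses comparability with last year.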